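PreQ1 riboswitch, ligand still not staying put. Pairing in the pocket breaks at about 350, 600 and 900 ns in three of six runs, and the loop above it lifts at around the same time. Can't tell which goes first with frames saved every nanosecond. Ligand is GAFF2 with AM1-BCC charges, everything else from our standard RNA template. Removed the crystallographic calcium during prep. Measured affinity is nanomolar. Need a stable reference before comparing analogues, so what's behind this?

I suspect the RNA force field and water most, but check the ligand's charge first because that takes minutes.

1. Standard RNA parameters can underbind pocket hydrogen bonds, which fits late, sporadic opening. Check what your template loads. OPC water can slowly disrupt some intricate RNA folds, though yours may be unaffected. Compare OL3 in SPC/E and OPC with matching ions, tracking tertiary contacts throughout, then try gHBfix.

2. Removing calcium may have loosened the loop. Restore any nearby ions, loosely restrained.

3. The ligand may be misparameterized. Its aminomethyl group should be protonated, giving +1 overall. Verify the tautomer and refit with RESP.

Rerun from checkpoints preceding each failure, several times, saving every 10 ps. Loop lifting first suggests ions, water or RNA parameters, while pairing breaking first suggests ligand or hydrogen bond parameters. Test fixes separately over six 1 µs runs.

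Failing that, weakly restrain the pocket identically across analogues and compare relative binding free energies.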